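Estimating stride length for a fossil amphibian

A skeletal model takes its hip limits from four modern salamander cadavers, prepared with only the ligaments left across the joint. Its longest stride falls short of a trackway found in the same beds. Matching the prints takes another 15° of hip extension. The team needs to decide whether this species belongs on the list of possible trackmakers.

Keep the species listed for now. The stride estimate inherits limits that living salamanders can exceed during ordinary walking. Compare the missing 15° with the spread among your cadavers' extension maxima, then report stride length under both measured limits and limits widened to reflect that spread. Evidence is too limited for a fixed correction. Above all, test the fossil in poses recorded from a living analogue throughout its stride. Exclude it on mobility grounds only if the prints demand intersecting bones, disarticulation or motion far beyond plausible variation.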